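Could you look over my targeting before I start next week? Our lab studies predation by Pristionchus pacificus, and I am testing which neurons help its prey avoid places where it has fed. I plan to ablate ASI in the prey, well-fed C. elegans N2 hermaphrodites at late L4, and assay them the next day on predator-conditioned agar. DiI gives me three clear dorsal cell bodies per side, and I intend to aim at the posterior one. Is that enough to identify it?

Yes, that is enough. Naming by position goes wrong when a map is carried to a species or stage in which different neurons take up the dye. Your predator is an example, because its dorsal trio looks familiar but is probably ADF, ASK, ADL, and has to be anchored on the ADL axon. However, the worms under your laser are wild-type, non-dauer C. elegans. Their order is well established as ASK, ADL, ASI, so you have no map to rebuild.

I would proceed as follows.

1. Mount the stained larvae and establish the anterior and dorsal directions. Use animals in which all three cells are distinct.
2. Ablate the posterior cell of the trio on each side.
3. Give control animals the same dye, anesthetic and time on the slide, without firing the laser.
4. Let both groups recover on food, then score avoidance blind to treatment.
5. Refill with DiI after the assay. Keep operated animals in which both ASI cells are gone and the neighboring ASK and ADL still fill.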